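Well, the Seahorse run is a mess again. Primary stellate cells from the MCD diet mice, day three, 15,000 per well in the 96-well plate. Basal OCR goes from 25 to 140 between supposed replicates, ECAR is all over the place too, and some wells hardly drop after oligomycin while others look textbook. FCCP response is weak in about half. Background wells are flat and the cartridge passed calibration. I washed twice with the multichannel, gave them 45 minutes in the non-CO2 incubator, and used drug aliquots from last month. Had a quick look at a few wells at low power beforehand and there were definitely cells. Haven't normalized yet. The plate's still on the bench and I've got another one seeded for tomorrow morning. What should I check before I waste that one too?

My best bet is uneven cell numbers, probably from cells lifting during the washes. Sparse wells give low OCR and ECAR, with drug responses lost in the noise. Old aliquots cannot explain the basal spread, and the textbook wells suggest the drugs work.

Keep today's plate and cartridge. Inspect the highest and lowest wells, especially the centers under the sensors, then stain with Hoechst at about 2 µg/mL for 15 minutes and plot counts against basal OCR. If they track, you have your main cause. Scraped patches suggest washing, while row or column patterns suggest pipetting. Look at tomorrow's plate now too, since patchiness before washing points to seeding or growth.

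If well-covered wells with good basal OCR ignored oligomycin, check for liquid left in the ports, which indicates failed injection. If oligomycin worked but FCCP did not, suspect the FCCP dose or stressed cells.

Also check both plates at 400x for bacteria, which add OCR and ECAR and largely ignore oligomycin. Preparations from mice on the related CDAHFD diet can be contaminated despite good technique, probably by gut bacteria already in the liver. MCD may or may not do the same, but cell-free background wells would miss it. If you find bacteria, skip tomorrow's run. Next isolation, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer from digestion onward and keep antibiotics in culture. Treat controls identically, since antibiotics can affect respiration.

Tonight, hydrate a new cartridge at 37°C without CO2. Tomorrow, use warm assay medium at pH 7.4, typically with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Wash slowly against the wall, always leaving 20 to 30 µL behind, and finish at 180 µL. Image before and after washing, trying one column first. Your 45 minute incubation is fine.

Make fresh 10x drug dilutions, load 20, 22 and 25 µL into ports A, B and C, and check that the levels are even. Aim for 1.5 µM oligomycin and 0.5 µM each of rotenone and antimycin A, and compare 0.5, 1 and 2 µM FCCP across wells. Normalize to nuclei and exclude wells with bare centers, which normalization cannot rescue.

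If tomorrow's plate is clean but already patchy, use its good wells for the FCCP titration. Next time, remix the suspension between columns, since stellate cells are buoyant, and rest the plate for an hour at room temperature before incubating. If cells still lift, coat with poly-D-lysine for all groups.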